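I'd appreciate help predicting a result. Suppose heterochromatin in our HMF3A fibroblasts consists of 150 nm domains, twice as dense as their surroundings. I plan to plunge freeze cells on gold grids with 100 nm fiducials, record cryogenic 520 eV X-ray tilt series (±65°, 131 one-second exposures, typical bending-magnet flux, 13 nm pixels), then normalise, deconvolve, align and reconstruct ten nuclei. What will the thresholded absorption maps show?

The signal begins with chromatin's carbon and nitrogen, which absorb strongly at 520 eV. Plunging immobilises this material, and water, with an attenuation length of roughly 10 µm, leaves useful transmission through a spread fibroblast. A 150 nm domain adds roughly 1–2% absorption per projection, which is detectable when pooled over about a hundred pixels and 131 views.

Absorbed photons deposit a dose of very roughly 10⁸ Gy or somewhat more. This breaks bonds, raising the possibility of artificial dense and sparse patches. However, absorption follows the atoms, and the fragments remain largely trapped in cryogenic ice. Inventing these domains would require substantial mass movement over about 100 nm. That needs bubbling or warming, which is unlikely with ordinary exposures on a properly cooled grid.

The optics and reconstruction then lose some information. Resolution will be roughly 40–70 nm despite the 13 nm pixels, and the missing wedge stretches features along the beam by roughly a third. Both blur boundaries without erasing objects this large.

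The thresholded maps should therefore show the native domains as discrete, strongly absorbing patches about 150 nm across, somewhat elongated in depth, with close neighbours occasionally merged. Their absorption will be less than twice that of their surroundings because of water background and blurring, and their exact volumes will depend on the threshold.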